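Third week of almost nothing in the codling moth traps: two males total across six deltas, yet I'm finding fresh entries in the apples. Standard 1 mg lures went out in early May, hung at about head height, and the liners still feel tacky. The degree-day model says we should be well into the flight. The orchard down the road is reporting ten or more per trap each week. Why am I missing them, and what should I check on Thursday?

Most likely your lures are spent and your traps are too low. Standard 1 mg septa last only about three to four weeks, less in heat, and males fly mostly in the upper canopy. The exception is if you use mating disruption, which would be the main explanation because it largely shuts down 1 mg traps.

On Thursday, take fresh lures and a pole:

- Rebait all six traps and remove the old lures from the orchard. Under disruption, use codlemone plus pear ester lures.
- Raise the traps into the upper third of the canopy, with both ends clear of leaves. Leave two at head height for a week if you want to see how much height mattered.
- Cut open 20 damaged apples and examine the larvae under magnification. Oriental fruit moth and lesser appleworm have an anal comb, which codling moth lacks, and need their own lures.
- Map the damage. Concentration along a border or near bin piles suggests mated females are flying in, which male traps won't show.

Catches should pick up within a week if dusk temperatures are above about 60°F. If they don't, try pear ester plus acetic acid lures, which also catch females, and ask what your neighbor uses.

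Don't wait on the traps to protect the crop. Fresh entries mean eggs are hatching, so time treatment from the model and your fruit checks.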